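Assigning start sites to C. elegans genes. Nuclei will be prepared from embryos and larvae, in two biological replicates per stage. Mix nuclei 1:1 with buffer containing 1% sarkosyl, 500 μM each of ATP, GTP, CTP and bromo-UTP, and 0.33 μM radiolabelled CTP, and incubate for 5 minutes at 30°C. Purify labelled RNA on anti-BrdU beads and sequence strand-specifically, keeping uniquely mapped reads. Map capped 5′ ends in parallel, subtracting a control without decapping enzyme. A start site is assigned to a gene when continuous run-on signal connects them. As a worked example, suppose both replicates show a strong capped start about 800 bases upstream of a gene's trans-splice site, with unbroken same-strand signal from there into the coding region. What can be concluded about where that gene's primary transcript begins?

Continuity implies one transcript only if polymerases move a short distance in vitro. Here no nucleotide is limiting: unlabelled CTP is 250 μM after mixing, regardless of the tracer. At roughly a few hundred bases per minute, polymerases could cover a kilobase or more, and sarkosyl strips factors that normally pause or terminate them. Polymerases from a separate upstream transcript could therefore fill the 800 bases, equally in both replicates.

The cap marks a real start site, but it is only a candidate for this gene, whose transcript could begin closer to the trans-splice site. Before assigning it, repeat with limiting CTP (about 1 μM), confirm extension of roughly 100 bases, and check that continuity persists.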